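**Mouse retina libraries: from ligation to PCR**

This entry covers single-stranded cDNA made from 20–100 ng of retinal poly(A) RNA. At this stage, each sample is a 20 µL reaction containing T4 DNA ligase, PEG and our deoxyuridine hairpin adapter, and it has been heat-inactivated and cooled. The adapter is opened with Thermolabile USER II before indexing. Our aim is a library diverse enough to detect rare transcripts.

1. Confirm that the adapter's deoxyuridine lies in the paired stem, because loop positions are cut less completely.
2. **Add 30 µL water and column-purify before digesting, however precious the sample.** USER II leaves about nine tenths of ligated hairpins closed in the spent reaction, although it readily cuts free adapter in ligation buffer. Cleanup typically sacrifices only about a tenth. Use RNA Clean & Concentrator, which retains short single strands.
3. Elute in 16 µL water and add 2 µL of 10× CutSmart, because most purified product opens in fresh buffer.
4. Add 2 µL USER II (1 U/µL) and hold at 37°C for 15 minutes. Extra enzyme or time is not a proven replacement for step 2.
5. Run a second column, because released adapter fragments can form dimers with primers. No gel purification is needed here.
6. Retitrate PCR cycles, since more usable template makes overamplification easier.
7. When setting up, process a defined-length cDNA mimic identically, including heating, to verify cleavage of real ligation product. Run equal treated and untreated amounts on a denaturing gel and quantify the intact ligated band. Cleaved fraction = 1 − (treated intensity / untreated intensity).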